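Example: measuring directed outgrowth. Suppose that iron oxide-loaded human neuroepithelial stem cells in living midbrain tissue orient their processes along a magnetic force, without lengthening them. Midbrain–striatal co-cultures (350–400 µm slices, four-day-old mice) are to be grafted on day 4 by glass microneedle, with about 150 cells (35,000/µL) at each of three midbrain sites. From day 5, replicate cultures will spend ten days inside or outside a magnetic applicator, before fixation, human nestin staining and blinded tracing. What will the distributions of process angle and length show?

Process angles will cluster towards the direction of the magnetic force in cultures kept inside the applicator, while the length distributions of the two groups will largely overlap.

Outside the applicator, processes may follow local tissue features, but they should have a broader spread of angles and less alignment with the corresponding reference direction. Inside, the force adds a common bias, so the mean cosine of the angle to the force will rise. Because the force steers growth without adding to it, processes will reach further in that direction even though their traced path lengths are unchanged.

Could the slice's own guidance cues, such as attraction towards the striatum, imitate this result? Both groups have the same anatomy and graft sites, so with slices oriented consistently those cues contribute to both distributions and do not explain a difference between them. Human nestin staining distinguishes the grafted cells from mouse tissue, and blinding keeps expectation out of the tracing. Comparing replicate cultures should therefore show directed outgrowth with no gain in length.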